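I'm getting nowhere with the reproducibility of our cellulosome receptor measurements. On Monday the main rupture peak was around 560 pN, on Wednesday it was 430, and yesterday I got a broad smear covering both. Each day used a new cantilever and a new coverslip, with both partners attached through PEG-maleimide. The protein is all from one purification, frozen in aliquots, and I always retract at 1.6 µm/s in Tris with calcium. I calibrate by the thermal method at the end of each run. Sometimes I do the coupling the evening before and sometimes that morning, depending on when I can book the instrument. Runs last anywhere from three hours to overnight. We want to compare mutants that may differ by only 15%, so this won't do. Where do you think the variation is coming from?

My best bet is cantilever calibration for the shift between days, with yesterday's smear coming from drift or multiple tethers. Thermal calibration commonly varies by 10 to 20% between levers, and an end-of-run sensitivity may not describe the earlier hours.

Start with the data you have. If there is a fingerprint domain, check whether its unfolding force shifts by the same factor as the rupture peak, which would implicate calibration. Then plot yesterday's forces against time. A trend suggests changing sensitivity, evaporation or protein ageing. Measure sensitivity on bare glass before and after each run, leave the laser alone, and seal the cell.

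If both populations are present throughout, sort curves by contour length and unfolding pattern. Multiple tethers broaden the distribution, so dilute the surface protein until about 10% of approaches or fewer give events. Some cohesin-dockerin pairs also have two binding modes or rupture pathways, which should be analysed separately.

Coupling time is more likely to affect yield than force, but standardise it, and use a fresh aliquot and fresh calcium buffer. Compare at matched loading rates too, since equal speed doesn't guarantee that.

For the mutants, spot them beside wild type on one coverslip and alternate between spots with one cantilever every few hundred curves. Report ratios to wild type across three or more levers. Calibration error then cancels, making 15% readily resolvable.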